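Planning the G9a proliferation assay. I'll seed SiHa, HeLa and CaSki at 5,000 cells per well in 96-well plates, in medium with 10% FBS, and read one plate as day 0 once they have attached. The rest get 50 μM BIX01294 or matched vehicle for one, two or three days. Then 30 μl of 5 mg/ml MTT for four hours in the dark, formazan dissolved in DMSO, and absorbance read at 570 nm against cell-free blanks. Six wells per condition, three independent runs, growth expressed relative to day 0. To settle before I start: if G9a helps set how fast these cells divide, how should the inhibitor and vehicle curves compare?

The simple expectation is that vehicle wells rise steadily, perhaps four- to eightfold over three days as a rough estimate, while inhibitor wells rise more slowly. Even complete arrest should leave the signal near or somewhat above day 0.

But MTT measures the reducing activity of the surviving cells, so killing also lowers the curve, and at this dose that is a serious problem. BIX01294 is normally used at a few micromolar to lower H3K9me2, and it becomes toxic to many lines not far above that range. At 50 μM I would be roughly ten times over the usual working concentration, continuously for one to three days. It is also a lipophilic weak base that can accumulate in lysosomes and injure cells independently of G9a. Matched vehicle and replication do nothing to separate those effects from slower division.

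Most likely, all three lines will round up and detach, with the signal falling below day 0 within a day or two and possibly approaching the blanks. That would happen whether or not G9a sets division rate. The day 0 plate would reveal net loss, but even a flat curve could conceal division balanced by death.

Change the plan before starting. Titrate about 0.5–10 μM in each line, measure H3K9me2 by western blot, and count live and dead cells, including floaters. Use a dose that lowers the mark with little extra death, then repeat the time course with EdU incorporation as a direct measure of DNA synthesis. Confirm with G9a knockdown or a better-tolerated inhibitor such as UNC0638.

A shallower rising curve with less EdU labelling and preserved viability would support a role for G9a in proliferation. At 50 μM, expect a large gap between the curves that mainly reflects cytotoxicity and cannot answer the question.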